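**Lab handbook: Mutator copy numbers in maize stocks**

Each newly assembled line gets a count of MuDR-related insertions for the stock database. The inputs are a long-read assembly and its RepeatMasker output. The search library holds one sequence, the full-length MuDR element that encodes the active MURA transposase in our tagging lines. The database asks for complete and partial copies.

1. Accept the Mutator assignment. Library names need checking against the transposase catalytic domain when they are the only evidence of a family's identity, because one wrong name misassigns every hit. Our sole entry encodes the superfamily's founding transposase, so count directly.
2. Apply the usual score threshold to remove chance matches.
3. Merge fragments belonging to one insertion, so that interrupted copies are counted once.
4. Record complete and partial copies separately, since deletion derivatives are common, and note the assembly version so that others can repeat the count.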